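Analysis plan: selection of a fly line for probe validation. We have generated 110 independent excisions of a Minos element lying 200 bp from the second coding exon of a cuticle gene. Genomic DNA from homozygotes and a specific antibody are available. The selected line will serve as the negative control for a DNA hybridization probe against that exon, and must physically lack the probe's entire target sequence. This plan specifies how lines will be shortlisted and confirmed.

Lines will be screened by flanking PCR. When the aim is any loss-of-function allele, staining should come first, because a line with a normal band and intact exons can still lack protein. Here the requirement is absence of a defined stretch of DNA, which PCR tests directly. A protein-negative line retaining that exon would be unusable. We will therefore place primers outside both the exon and the insertion site, shortlist shortened products, and set aside full-length ones. Failed reactions will be repeated with wider primers. Breakpoint sequencing will confirm that the whole target is gone.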